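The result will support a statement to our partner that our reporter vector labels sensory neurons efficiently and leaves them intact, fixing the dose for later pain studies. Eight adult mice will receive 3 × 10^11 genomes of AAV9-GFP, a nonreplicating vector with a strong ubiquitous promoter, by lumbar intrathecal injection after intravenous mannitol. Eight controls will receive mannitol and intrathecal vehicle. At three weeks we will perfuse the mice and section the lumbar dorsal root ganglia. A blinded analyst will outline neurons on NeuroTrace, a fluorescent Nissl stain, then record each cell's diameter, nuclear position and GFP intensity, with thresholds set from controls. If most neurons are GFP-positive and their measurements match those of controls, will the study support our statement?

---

Autofluorescence could inflate the GFP-positive fraction, since sensory neurons contain fluorescent pigment. Thresholds from identically processed controls account for that, and three weeks is enough for substantial AAV9 expression. Mannitol and the lumbar puncture could cause injury themselves, but both groups receive them, so they should not confound the comparison.

The vector's inability to replicate offers less reassurance. Dorsal root ganglia are readily reached from the cerebrospinal fluid, and a strong promoter at this dose can drive enough expression to stress or kill sensory neurons. Whether that will happen here is uncertain, so what matters is whether the analysis would reveal it.

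NeuroTrace stains ribosomal RNA in Nissl substance, which disperses and fades in injured neurons. Using it to find cells therefore makes inclusion depend on their health. The most heavily expressing neurons could stain too faintly to be outlined, and dead, cleared neurons would leave nothing to measure. If 20 of every 100 neurons dropped out and 60 of the remaining 80 were green, the result would be 75% labeling with potentially normal measurements. Blinding cannot recover those cells. Selective loss of large neurons might shift the diameter distribution, but loss spread across sizes need not.

Even among the cells outlined, diameter and nuclear position mainly detect pronounced swelling, shrinkage or chromatolysis. A neuron can retain its shape while switching on an injury program and changing its excitability, which would directly confound later pain experiments.

The anticipated result would support efficient labeling of the neurons still recognizable by Nissl staining, but it would not establish that the population is intact. That limitation is clear, although actual damage remains only a plausible risk. Before fixing the dose, count total neurons per ganglion stereologically using an independent marker such as PGP9.5, and stain adjacent sections for the injury marker ATF3, including GFP-bright, Nissl-faint cells. If both match controls, the partner can be told that labeling was efficient with no detectable neuronal loss or injury at three weeks.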